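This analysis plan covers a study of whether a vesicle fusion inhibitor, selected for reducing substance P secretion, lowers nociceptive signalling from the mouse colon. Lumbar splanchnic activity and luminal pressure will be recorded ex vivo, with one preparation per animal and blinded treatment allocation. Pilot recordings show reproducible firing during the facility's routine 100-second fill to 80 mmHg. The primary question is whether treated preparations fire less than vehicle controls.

The primary endpoint will come from one 1 mL/h ramp to 120 mmHg, lasting about 10 minutes, in which substance P supports roughly a third of firing. Routine fills lack a detectable peptide component and could conceal efficacy. Two 40 mmHg reference ramps at 1 mL/h will precede treatment. We will calculate 100 × (firing − resting firing) / (peak increase during the second reference) and compare pressure-response areas between groups. Because supporting evidence is limited, a 10 µM aprepitant group will verify NK1 involvement. Unless it reduces firing, a null result will be declared uninformative.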